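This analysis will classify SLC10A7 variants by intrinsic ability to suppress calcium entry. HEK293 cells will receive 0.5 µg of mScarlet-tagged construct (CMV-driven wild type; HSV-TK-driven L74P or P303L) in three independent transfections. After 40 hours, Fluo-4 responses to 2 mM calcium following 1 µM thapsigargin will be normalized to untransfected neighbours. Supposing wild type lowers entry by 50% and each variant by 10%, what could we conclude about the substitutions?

Reading 50% against 10% as a difference in intrinsic activity requires the cells to contain similar amounts of each protein. Ordinary transfection scatter would tend to average out, but here the wild type is driven by CMV and both variants by HSV-TK. In HEK293 cells, CMV is much stronger, often by roughly tenfold or more, so equal DNA masses will probably give far less variant protein.

That difference runs in the same direction as the result and is large enough to explain all of it. A fully active protein at a tenth of the dose could easily suppress entry by only 10%. Normalizing to untransfected neighbours controls for dye loading and stimulation between dishes, but does nothing about protein dose, and three transfections simply repeat the bias.

We should therefore move all three constructs into the same vector with the same promoter, record mScarlet intensity in each cell, and compare suppression over a shared expression range, checking localization as well. Existing images could support that comparison only if enough wild-type and variant cells overlap in brightness. Adding HSV-TK-driven wild type would also show quickly whether low expression alone gives a 10% effect. Weaker suppression at matched protein levels would support a functional defect.

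As designed, the experiment would show only that the variant constructs suppress entry less. We could not classify either L74P or P303L as intrinsically impaired.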